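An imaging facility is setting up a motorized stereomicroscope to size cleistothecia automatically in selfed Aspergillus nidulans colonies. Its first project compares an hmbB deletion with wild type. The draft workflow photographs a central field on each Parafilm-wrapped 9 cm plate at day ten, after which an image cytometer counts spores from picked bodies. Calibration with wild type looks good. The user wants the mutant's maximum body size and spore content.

**Which cultures should be imaged?**

Use unwrapped dishes holding 40–45 mL of complete agar. Tighter oxygen restriction can backfire: sealed plates, like ordinary-depth unsealed ones, yield tiny, nearly barren mutant bodies. Evidence is limited, so image all three conditions.

**Where should the camera look?**

Scan the whole perimeter and report it separately. Central fields miss the few normal-sized bodies.

**When should spores be counted?**

Count at four to six weeks, once they are abundant. Viability drops towards zero over that wait, so assess it separately by plating.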